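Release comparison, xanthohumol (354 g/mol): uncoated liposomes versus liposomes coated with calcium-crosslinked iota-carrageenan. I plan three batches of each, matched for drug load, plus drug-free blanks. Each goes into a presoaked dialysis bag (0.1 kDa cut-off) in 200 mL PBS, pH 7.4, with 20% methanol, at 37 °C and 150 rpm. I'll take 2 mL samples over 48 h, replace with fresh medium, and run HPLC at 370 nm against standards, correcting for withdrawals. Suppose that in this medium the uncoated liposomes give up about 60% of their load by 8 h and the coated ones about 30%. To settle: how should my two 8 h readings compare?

I'll follow a xanthohumol molecule from the moment the bag enters the medium. It starts in a bilayer, where its hydrophobicity tends to keep it. As the bag warms and methanol seeps in, the surrounding liquid becomes more hospitable. Methanol could loosen the bilayer, and PBS could draw calcium out of the coat, but the supposed 60% and 30% release already includes those effects. By 8 h, my molecule is twice as likely to have escaped an uncoated liposome.

It is still inside the bag, though, and I am sampling outside. Within minutes it meets a membrane rated to retain molecules of about 100 g/mol, and it weighs 354. A cut-off is not a sharp boundary, but this molecule has two aromatic rings and a prenyl chain, and is three and a half times over the rating. For my readings to track release, it would need to cross within roughly an hour or two. Instead, it will be turned back again and again, and will stay in the inner liquid, return to a liposome or precipitate. Stirring and replacing medium cannot help it through.

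It might also stick to the membrane. That could cost some recovery even with larger pores, but here it would only reduce an already tiny signal. When I draw my 8 h sample, almost all the drug will be in or on the bag, whichever liposome it came from.

I therefore expect both readings to be near zero, possibly below quantification, with no trustworthy twofold difference. I would switch to a membrane of about 12–14 kDa, which retains liposomes while passing xanthohumol. Before comparing formulations, I would run free drug at the same load to confirm that it crosses quickly and is well recovered, and I would assay the bag contents and membrane at the end.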